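A Syrian hamster with a full food bowl can sit through weeks of cold and short days without hibernating. Reduce its ration after cold acclimation, and torpor comes much sooner. Shortage is a trigger, so a short observation of well-fed animals says little about their capacity. Any response that awaits a cue can be misjudged this way.

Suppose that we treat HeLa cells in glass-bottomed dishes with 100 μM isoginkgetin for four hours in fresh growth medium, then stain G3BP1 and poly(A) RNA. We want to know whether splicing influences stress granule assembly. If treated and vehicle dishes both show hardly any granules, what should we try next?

Both groups are resting, and an unprovoked response looks the same whether intact or disabled. Growth medium corresponds to the full bowl, and granule assembly to torpor. Raising the dose would leave the trigger missing, and splicing could be wrongly dismissed.

The hamster cannot tell us the direction, but it is known: splicing inhibition suppresses canonical granules. Repeat both treatments with and without 0.25 mM arsenite for the last 30 minutes. Expect granules in almost every stressed control cell and only a few percent of pretreated ones. If puncta arise without arsenite, test them with eIF3b, eIF4B and RPS6 staining, cycloheximide and ISRIB. Madrasin's G3BP1-positive puncta fail all these tests and should be called stress-like.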